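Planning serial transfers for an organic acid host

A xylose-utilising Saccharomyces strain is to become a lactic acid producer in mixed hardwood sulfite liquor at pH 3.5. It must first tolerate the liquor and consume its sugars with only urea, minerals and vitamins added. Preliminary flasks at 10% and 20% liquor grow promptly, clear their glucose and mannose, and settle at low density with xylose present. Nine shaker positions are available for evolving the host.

The natural first choice is to fill all nine flasks with production medium. Selection, however, acts on growth that actually occurs. Xylose comes after hexoses and acetate, so cultures that halt early can become tolerant without improving on it.

Instead, supplement about six flasks with 10 g/L yeast extract to support dense growth through xylose, leaving three on minerals. Start in dilute liquor buffered with 50 mM potassium hydrogen phthalate. Provide 20 g/L additional xylose below 30% liquor and 10 g/L between 30% and 50%. Seed every passage at no more than OD600 0.1, so that survival requires adaptation. Subculture at the plateau after verifying xylose exhaustion, and give stalled mineral lines an enriched branch. Approach 90% liquor in steps as improvement ceases.

Choose the host by growing isolates from all lines in concentrated production medium, since only some will cope without extract. Low residual xylose and high biomass outrank a quick start. Recheck tolerance once the lactate pathway is installed.

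This practice has not been widely tested, so use the mineral lines as your comparison.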